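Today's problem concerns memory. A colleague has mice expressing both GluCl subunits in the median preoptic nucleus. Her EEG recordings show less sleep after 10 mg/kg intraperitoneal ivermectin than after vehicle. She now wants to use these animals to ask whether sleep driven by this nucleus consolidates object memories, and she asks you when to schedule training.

The dose should catch your eye. Ten milligrams per kilogram can promote waking and suppress NREM and REM without GluCl, so her schedule could rest on a drug effect. Have her try 5 mg/kg, as 2.5 may be too little to change sleep. That narrow range is only thinly documented, so she must verify silencing and show undisturbed sleep in β-only mice, which lack working channels. She should then time training to the period when the ivermectin-minus-vehicle sleep loss exceeds that of those controls, if there is one, and test memory in both groups.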